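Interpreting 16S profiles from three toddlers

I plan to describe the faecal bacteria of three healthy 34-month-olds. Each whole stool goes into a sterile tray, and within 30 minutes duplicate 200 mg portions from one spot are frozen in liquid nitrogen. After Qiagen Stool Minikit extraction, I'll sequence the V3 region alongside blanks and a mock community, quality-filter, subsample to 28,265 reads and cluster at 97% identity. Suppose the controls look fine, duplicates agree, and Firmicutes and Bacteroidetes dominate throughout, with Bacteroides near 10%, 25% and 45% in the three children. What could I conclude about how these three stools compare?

If your comparison turned out wrong despite good controls, I would look first at where the portions came from. Blanks and the mock community never experience stool sampling, and duplicates from one spot can agree while both misrepresent the rest. Stool does vary along its length and between surface and core. To erase your result, though, location would have to account for a 15 to 20 percentage point gap between neighbouring children, or a 4.5-fold difference between the extremes. Patchiness matters most for rare and mucus-associated taxa. For an abundant genus such as Bacteroides, my rough expectation is several percentage points, occasionally ten or so. That could narrow an adjacent gap, but is unlikely to create the whole spread.

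The other step I would examine is lysis, which a mock community supplied as DNA cannot test. Without bead beating, the kit tends to under-recover tough Gram-positive cells, including Bifidobacterium and some Firmicutes, thereby raising the apparent share of Bacteroides. This could shift the percentages appreciably, but it pushes in the same direction in all three samples. Reversing gaps this large would take very different loads of poorly lysed organisms, so it is mainly a reason to avoid treating the percentages as cell counts or reading much into low Bifidobacterium. Thirty minutes before freezing is too short for growth to produce differences of this size.

You can reasonably conclude that all three stools give profiles dominated by Firmicutes and Bacteroidetes, but differ substantially in relative Bacteroides abundance, in the order you measured. The contrast between 10% and 45% is the most secure. Report the values as approximate shares of 16S reads from one site in each stool. Homogenising first would sharpen the whole-stool estimates, but your plan supports this descriptive comparison as it stands.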